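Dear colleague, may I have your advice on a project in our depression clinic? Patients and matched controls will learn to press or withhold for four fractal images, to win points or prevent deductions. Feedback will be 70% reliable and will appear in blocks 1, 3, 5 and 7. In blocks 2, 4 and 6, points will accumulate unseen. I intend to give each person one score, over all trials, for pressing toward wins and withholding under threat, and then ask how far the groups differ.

Give each person two scores, one for each block type. You are measuring Pavlovian bias, which in healthy young adults responding to faces runs around 40% higher in the alternating blocks that omit feedback. Whether patients, fractals or 70% reliability give the same pattern is an open question. If they do, your single score would mix two levels of bias and could blur a group difference confined to one.

Start with accuracy per person, condition and block. Add the press advantage for wins (press-to-win minus press-to-avoid) to the withholding advantage for losses (withhold-to-avoid minus withhold-to-win). Graph the four accuracies by group, since better withholding and poorer pressing for loss cues both increase the total.

Next, examine order, because your feedback blocks contain the initial guessing. Set block 1 aside. Compare block 4 with the average of 3 and 5, and block 6 with that of 5 and 7. Repeat in log odds, adding 0.5 to the correct and error counts.

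Should the difference vanish with a tight confidence interval, the first thing to try is modeling early learning and combining later blocks. Otherwise, compare patients with controls within each block type.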